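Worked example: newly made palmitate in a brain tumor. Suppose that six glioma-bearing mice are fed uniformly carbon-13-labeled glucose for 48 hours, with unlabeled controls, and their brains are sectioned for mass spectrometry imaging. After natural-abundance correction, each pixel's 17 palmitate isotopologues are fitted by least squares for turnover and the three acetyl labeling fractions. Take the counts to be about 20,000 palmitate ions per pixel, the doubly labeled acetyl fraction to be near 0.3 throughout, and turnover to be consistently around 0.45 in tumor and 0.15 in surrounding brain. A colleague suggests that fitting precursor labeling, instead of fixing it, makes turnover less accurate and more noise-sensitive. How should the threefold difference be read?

I first want to know whether the spectrum can distinguish how much palmitate is new from how heavily its precursor was labeled. The three acetyl fractions sum to one, so I have only three free parameters, including turnover, for 17 isotopologues. With eight acetyl units and a doubly labeled fraction of 0.3, new palmitate forms a broad envelope centered around M+4 to M+6. Only about 0.7 to the eighth power, or 6%, is completely unlabeled, and less if singly labeled acetyl contributes. The envelope's shape therefore gives me precursor labeling, while its area relative to M+0 gives me turnover.

My colleague's concern would matter if enrichment were so low that new and old molecules looked alike, or if labeled ions were scarce. Here, even the surrounding brain supplies about 3,000 ions from new palmitate per pixel, and tumor supplies about 9,000. My rough estimate of the counting error in turnover is 0.003 to 0.004. Even if fitting and instrument noise multiplied that severalfold, it would be far below the gap of 0.30. Fixing the precursor fractions might buy a little precision, but would introduce bias wherever the chosen values were wrong. The similar fitted enrichment throughout also tells me that the tumor does not merely have a more heavily labeled precursor.

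I should also keep the measured fraction distinct from an absolute synthesis rate. Pool sizes may differ, labeling gradually saturates, and some new palmitate could arrive from the circulation. Those points limit claims about flux without undoing the measured contrast.

I would read the threefold difference as real: about 45% of the measured tumor palmitate was made during the 48 hours, against about 15% in surrounding brain, consistent with greater de novo lipogenesis in the tumor. I would keep fitting the precursor labeling.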